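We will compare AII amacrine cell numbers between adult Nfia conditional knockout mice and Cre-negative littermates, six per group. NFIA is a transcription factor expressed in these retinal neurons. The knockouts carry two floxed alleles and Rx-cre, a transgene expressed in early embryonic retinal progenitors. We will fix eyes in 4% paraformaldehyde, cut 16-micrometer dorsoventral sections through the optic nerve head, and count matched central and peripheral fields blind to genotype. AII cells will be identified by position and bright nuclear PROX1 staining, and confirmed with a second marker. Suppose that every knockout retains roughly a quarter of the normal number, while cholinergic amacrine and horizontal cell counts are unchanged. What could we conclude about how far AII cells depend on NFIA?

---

A loss of three quarters in all six knockouts is far beyond ordinary counting variation, so the first question is whether the cells are missing or merely unrecognizable. NFIA loss could dim PROX1 without removing the neuron, but your second marker makes that less likely, and you could safely speak of fewer cells with AII identity.

Only the knockouts carry Rx-cre, so Cre toxicity or altered retinal growth might contribute. Either should disturb several cell types, however, and unchanged cholinergic and horizontal counts argue against both. Nor could a modest change in nuclear size produce a fourfold difference in 16-micrometer sections.

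That leaves the meaning of the surviving quarter. It is tempting to call them NFIA-independent, but that assumes they lost the gene. The animal's genotype does not guarantee this, because Rx-cre can recombine incompletely, and a progenitor that escapes passes working Nfia to its descendants. If a quarter of the relevant progenitors escaped and AII cells absolutely required NFIA, you would retain about a quarter. If deletion were complete and the requirement only partial, you could get the same count. Consistency between animals does not separate these explanations, since a driver can miss a similar fraction each time. Even efficient deletion across the whole retina would not settle it, because counting surviving AII cells would select for the escapers.

You could conclude with high confidence that most AII cells need retinal NFIA to arise, acquire their identity or persist, but you should treat three quarters as a minimum estimate of that dependence. Before interpreting the remainder, co-stain for NFIA and your AII markers, using an antibody against the deleted region and littermate sections as the positive reference. Survivors that retain NFIA would indicate escape from deletion and leave an absolute requirement possible. Only survivors lacking it would support the claim that some AII cells can manage without it.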